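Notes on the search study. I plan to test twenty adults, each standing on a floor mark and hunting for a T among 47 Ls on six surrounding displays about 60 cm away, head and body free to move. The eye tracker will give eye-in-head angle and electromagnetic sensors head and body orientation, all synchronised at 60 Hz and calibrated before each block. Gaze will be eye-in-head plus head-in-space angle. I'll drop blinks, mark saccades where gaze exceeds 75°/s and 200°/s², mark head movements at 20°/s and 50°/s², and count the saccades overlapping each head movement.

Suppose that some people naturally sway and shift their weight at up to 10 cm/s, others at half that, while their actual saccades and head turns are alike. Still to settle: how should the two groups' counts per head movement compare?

The relevant difference between the groups is head translation. Adding eye-in-head angle to head orientation gives the direction of gaze in space, but a person who moves sideways while fixating must rotate that direction to stay on the target. Calibration does not remove this motion, and it will not cancel between groups, because one sways twice as fast.

Its size decides whether it matters. At 60 cm, sideways movement at 10 cm/s produces about 0.17 radians per second, or 9.5°/s, while 5 cm/s produces about 4.8°/s. Both are far below 75°/s. Reaching that threshold would take nearly 80 cm/s, and even leaning in to 40 cm raises the faster group's drift to only about 14°/s. A brisk weight shift might briefly meet the acceleration criterion, but the velocity criterion must also be met. Tracker noise would have to supply roughly another 1° per sample at 60 Hz to close the gap.

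Drift can also add to or subtract from the speed of a real saccade. The groups differ by at most about 5°/s, so this affects only small saccades already near threshold, and it pushes them in both directions. Most saccades in a search across surrounding displays will be comfortably faster. Sampling at 60 Hz will miss some small ones, but similarly in both groups, since their saccades are alike.

The denominator could change if sway registered as head movement. However, that detector responds to rotation, and 10 cm/s about the ankles, with the head roughly 1.6 m above them, amounts to only about 4°/s against a threshold of 20°/s. This could shift the boundaries of a real turn slightly, but would rarely create one.

The two groups should therefore show essentially the same number of saccades per head movement. Sway at these speeds is too slow to bias the comparison appreciably, and the planned thresholds can stand.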